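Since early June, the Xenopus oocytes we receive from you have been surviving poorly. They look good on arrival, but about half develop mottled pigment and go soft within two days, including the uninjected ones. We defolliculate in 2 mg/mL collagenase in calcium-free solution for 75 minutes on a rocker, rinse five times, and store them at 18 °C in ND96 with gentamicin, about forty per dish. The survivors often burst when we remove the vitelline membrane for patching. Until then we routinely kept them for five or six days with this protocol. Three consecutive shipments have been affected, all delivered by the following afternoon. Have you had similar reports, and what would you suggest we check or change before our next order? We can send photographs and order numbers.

We're sorry about these losses. Our best guess is a summer decline in oocyte quality or heat exposure in transit, either of which can make your usual digestion too harsh. We would need to check our records for similar reports, so please send the order numbers and photographs.

For the next batch, we suggest the following.

1. Measure the liquid temperature on arrival. Much above 22 °C suggests a shipping problem, so request cool packs and morning delivery when ordering.
2. Keep some oocytes undigested and defolliculate a few by hand. If only the digested ones fail, the treatment is responsible. If all fail, suspect the oocytes, transit or storage medium.
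3. Try 1 mg/mL collagenase with gentle rocking, checking every ten minutes from 30 minutes onward. Stop when most oocytes are free and finish by hand. Check whether you opened a new lot around June, since activity varies.
4. Make fresh ND96 with 2.5 mM pyruvate and 50 µg/mL gentamicin, and verify the incubator temperature. Keep about twenty per dish, changing the medium and removing dying cells daily.
5. Shrink oocytes in hypertonic stripping solution for five to ten minutes before removing the vitelline membrane, and keep them away from the liquid surface afterward.

If undigested oocytes still deteriorate in fresh medium, ask us for tissue from a different group of frogs.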